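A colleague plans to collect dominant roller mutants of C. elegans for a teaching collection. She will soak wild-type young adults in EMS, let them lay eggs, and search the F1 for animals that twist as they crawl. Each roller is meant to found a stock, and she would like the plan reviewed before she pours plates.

Give the EMS to synchronized L1 to L3 larvae instead. In selections for dominant unc-17 suppressors, most fertile F1 candidates from treated young adults fail to pass on the trait, probably because their bodies are mutant and their germlines are not. Candidates from treated young larvae nearly always transmit. This is not established for rollers, but staging costs little. She should bleach adults, hatch the eggs overnight in M9, feed the larvae to L2, and give 0.05 M EMS for 4 hours. She should then plate each F1 roller alone and keep those with rolling F2 progeny.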